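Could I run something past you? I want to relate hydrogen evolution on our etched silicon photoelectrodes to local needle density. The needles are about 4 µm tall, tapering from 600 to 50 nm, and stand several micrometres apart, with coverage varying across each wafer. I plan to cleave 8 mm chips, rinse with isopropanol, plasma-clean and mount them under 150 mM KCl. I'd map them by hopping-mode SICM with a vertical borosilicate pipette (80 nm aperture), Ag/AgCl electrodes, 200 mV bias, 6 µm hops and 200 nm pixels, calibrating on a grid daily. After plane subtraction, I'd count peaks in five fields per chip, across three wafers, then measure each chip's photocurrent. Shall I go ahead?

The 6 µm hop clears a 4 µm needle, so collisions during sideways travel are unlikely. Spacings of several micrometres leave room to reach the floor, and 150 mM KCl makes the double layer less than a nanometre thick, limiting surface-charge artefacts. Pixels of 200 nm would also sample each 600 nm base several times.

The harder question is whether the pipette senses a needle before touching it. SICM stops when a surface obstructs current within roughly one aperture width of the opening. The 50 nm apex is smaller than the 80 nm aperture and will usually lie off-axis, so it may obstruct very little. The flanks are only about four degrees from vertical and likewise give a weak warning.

What height is recorded if neither the apex nor the flank brings the current down to the setpoint? The pipette keeps descending until something does, and the first surface that squarely faces its opening is the substrate. That pixel is then assigned roughly the height of the floor. Sampling the base several times is therefore no guarantee, because nearly all of that footprint is steep wall. The familiar picture of a broadened, full-height peak assumes that every surface stops the probe. Here an intact 4 µm needle could leave an almost flat trace.

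That would undermine the density measurement. A crowded field could look bare, and the peaks that did appear might be mostly bent or blunt needles and debris. Finer pixels would hit the apex more often without making the walls easier to sense, and higher hops would change nothing about detection. The daily grid would still look fine, because its broad tops face the aperture. Geometry cannot say exactly what fraction would be missed, but the risk is too large for a study that rests on counts.

I would not go ahead with vertical SICM. Counting does not require liquid, so measure each chip's photocurrent first, avoiding beam-deposited carbon, and then count needles by SEM in five fields per chip across the three wafers.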